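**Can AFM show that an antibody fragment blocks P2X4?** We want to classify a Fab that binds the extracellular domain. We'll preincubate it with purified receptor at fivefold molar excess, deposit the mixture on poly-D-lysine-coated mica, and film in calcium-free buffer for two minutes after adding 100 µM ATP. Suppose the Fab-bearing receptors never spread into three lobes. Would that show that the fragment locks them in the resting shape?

**Top answer.** Two things would be holding your receptor, and you plan to credit only one. Immobilising a protein can itself inhibit it, by opposing its internal movements or by diverting its activator. When the mounting has already silenced a response, an inert additive looks just like an excellent blocker.

In your design the second restraint is the polylysine. Even without a Fab, P2X4 on that coating shows no clear change at 100 µM ATP, and needs minutes at about 1 mM. Tight attachment or ATP trapping is probably why, but that isn't settled. Either way, you could label a harmless binder an inhibitor.

Test for blockade on a weakly adsorbing surface, where untreated receptors respond in seconds. Give bare mica 30 minutes in 1 M KCl with 10 mM Tris-HCl, pH 8.0, rinse into imaging buffer, and adsorb receptor with and without Fab on separate discs. Photolyse 200 µM caged ATP as you scan. Roughly two-thirds of the Fab-free particles should respond, and you need to see that before stillness means anything. Put up with the sliding, follow individual particles, and compare averages of about ten at the same delays after the flash, without picking only the lobed ones.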